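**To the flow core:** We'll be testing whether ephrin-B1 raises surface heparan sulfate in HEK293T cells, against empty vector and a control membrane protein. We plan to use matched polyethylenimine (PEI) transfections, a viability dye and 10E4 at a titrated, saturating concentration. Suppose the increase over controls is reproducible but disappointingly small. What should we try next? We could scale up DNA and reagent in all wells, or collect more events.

**Reply:** Limiting antibody often gets blamed for compressed differences, but your titration covers that.

We'd look at the step you propose to intensify, since it has its own effect on the measurement. When a shared treatment erodes a signal and one group is partly shielded, a stronger treatment can widen the gap just by dragging the others down.

PEI causes cells to internalize heparan sulfate proteoglycans, and ephrin-B1 probably restrains that loss, though the evidence is largely qualitative. Scaling up might give you a more impressive ratio with no rise in resting levels at all. Even the small difference could arise this way, and more events wouldn't reveal it.

Your next experiment should change the reagent, because PEI's effect survives dose matching. Bring us all three plasmids delivered with Lipofectamine, the same three with your original PEI dose, and untreated cells, all harvested together without trypsin. We'll check that the lipid's vector control retains untreated staining, and that surface ephrin-B1 is similar between reagents. An increase above untreated cells with both would be worth pursuing as a resting change, however modest. If ephrin-B1 only recovers some of what PEI removes, report a PEI-dependent effect that suggests protection.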